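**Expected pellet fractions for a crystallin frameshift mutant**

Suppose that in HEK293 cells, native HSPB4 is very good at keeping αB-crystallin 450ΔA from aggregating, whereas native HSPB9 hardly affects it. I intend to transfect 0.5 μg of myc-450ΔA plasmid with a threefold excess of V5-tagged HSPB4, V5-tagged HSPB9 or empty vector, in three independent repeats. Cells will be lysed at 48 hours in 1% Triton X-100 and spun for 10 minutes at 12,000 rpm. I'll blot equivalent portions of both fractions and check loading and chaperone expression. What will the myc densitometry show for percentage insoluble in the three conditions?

The main thing to weigh is whether the tagged chaperones will behave like the native ones. Small heat shock proteins use their terminal regions to assemble, so V5 could alter their oligomers or activity. To change your ranking, though, it would have to nearly disable HSPB4 or give HSPB9 an activity it lacks. V5 is only 14 residues, and HSPB4's natural partnership with αB-crystallin relies on several contacts, including the conserved α-crystallin domain. With a threefold plasmid excess, a modest loss of potency should still leave substantial rescue. There is little reason for the tag to make HSPB9 an effective partner.

Cotransfection could also lower mutant expression, which would itself reduce aggregation. Your empty vector balances the DNA, however, and HSPB9 provides a comparison for expressing a second protein. Summing the soluble and pellet myc signals will reveal any large drop. The spin should collect large Triton-resistant aggregates while leaving ordinary crystallin oligomers in solution.

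I therefore expect a high percentage insoluble with empty vector, about the same with HSPB9, and a much lower percentage with HSPB4, with myc signal shifting into the supernatant. Calculated as 100 × pellet/(pellet + supernatant), rough guesses would be 50–80% for both vector and HSPB9, and 10–25% for HSPB4. The absolute values will depend on expression and extraction, but that ordering should hold.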